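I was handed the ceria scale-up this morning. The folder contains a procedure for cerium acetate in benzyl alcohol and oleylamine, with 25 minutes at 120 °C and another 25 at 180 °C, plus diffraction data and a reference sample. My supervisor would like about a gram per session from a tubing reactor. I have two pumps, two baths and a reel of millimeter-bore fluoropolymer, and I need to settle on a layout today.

My first thought is one pump and one line, but oxide forming in there would choke it. Water segments could carry it through, except that both baths exceed 100 °C. I am tempted to pressurize or cut back the water. Yet boiling is probably what I want, since the expanding steam should hustle the organic droplets along while they go on reacting. That explanation is unproven, but it makes the open design my starting point.

I will merge 0.05 M precursor at 2 mL/min with water at 1.5 mL/min in a cold fitting. Each bath gets 3 m of tube, as does the cooling stretch. The outlet may spit, so I will anchor it in a vented receiver behind the hood shield.

I need not recreate the 25-minute holds. Nor can I trust a calculated transit time with vapor present, so I will time a tracer and lengthen the coils if yield is poor. Timed collections will reveal any drift. Against the reference, I anticipate narrower diffraction peaks, because the crystals should come out bigger.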